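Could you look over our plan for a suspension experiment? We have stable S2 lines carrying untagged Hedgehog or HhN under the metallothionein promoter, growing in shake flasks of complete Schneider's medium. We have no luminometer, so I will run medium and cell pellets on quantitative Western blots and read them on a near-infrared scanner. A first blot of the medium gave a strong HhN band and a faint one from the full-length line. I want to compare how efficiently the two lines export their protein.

The most useful change is to feed both lines cholesterol before and during induction. Fly cells get all their sterol from the medium, and Hedgehog needs it as a reactant for self-cleavage. Strong expression can outrun what serum provides, leaving precursor in the endoplasmic reticulum. Your faint band could therefore reflect poor maturation, whichever instrument reads it.

Start with small flasks of each line at 0, 0.5×, 1× and 2× of a water-dispersible cholesterol concentrate. For 25 mL, 1× takes 100 µL of a 250× stock. Add a carrier-only flask if possible, because the carrier might itself release protein.

Maintain those doses for five days, including whenever you dilute or feed. Then move the cells into fresh medium with the same dose and 100 µM copper sulfate. Harvest at 36 hours and check viability.

Probe with an antibody against the signalling domain, and scan enough of the membrane to see both the 45 kDa precursor and the 20 kDa product. For each full-length pellet, calculate f = product/(product + precursor). Adopt the smallest dose that brings f to its plateau without harming the cells.

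Next calculate R = total medium signal/total pellet signal, staying within the linear range and allowing for the share of each sample loaded. Relief of a shortage should raise f and R in the full-length line without raising R for HhN. Since your blot separates the forms, also divide the medium signal by the pellet's 20 kDa signal alone. This equals R/f, and assumes that only processed protein is exported. Give f and the dose with your ratios.

The support for supplementation comes from luciferase fusions, so let the pilot establish the gain for your untagged protein and serum. Any difference left between the lines also reflects their different trafficking and cannot be assigned simply to the anchor.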